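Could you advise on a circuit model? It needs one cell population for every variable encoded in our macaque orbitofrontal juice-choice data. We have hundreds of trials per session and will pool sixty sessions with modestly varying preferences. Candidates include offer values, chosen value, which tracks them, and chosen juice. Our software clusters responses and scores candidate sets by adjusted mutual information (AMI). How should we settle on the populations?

Most people would worry first about too few trials, but hundreds per session should give serviceable averages. I'd look at your need to enumerate things that crowd one another. Below a method's resolution, several neighbours become one large object. Gene delivery vectors clump in buffer, probably by their surface sugars, and light scattering then reports one big particle in place of several small ones.

Your correlated variables have neighbouring cluster centres, and pooling different preferences widens the clusters, probably until some join. AMI's chance correction also works against larger sets. Take the top score, and your model is liable to have one population doing the work of two.

Because that peak gives a conservative count, make two decisions. First fix how many populations you need, from prior evidence or by regression, continuing while each new variable explains at least another 5% of responses. Then ask AMI which subset of that size fits best, and check that its members recur across session pools before building them in.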